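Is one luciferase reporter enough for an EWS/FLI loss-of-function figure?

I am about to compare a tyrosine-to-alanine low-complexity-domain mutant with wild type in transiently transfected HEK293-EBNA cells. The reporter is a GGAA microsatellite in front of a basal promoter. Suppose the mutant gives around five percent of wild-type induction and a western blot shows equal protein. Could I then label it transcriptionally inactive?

No. You could say that it barely activates the isolated repeat. The mutant DAF does that too, while matching wild type on the native NR0B1 promoter in the same cells. Equal protein does not tell you whether yours shares this behavior.

Test about 1.6 kb of that promoter, spanning the microsatellite and transcription start site, in a promoterless firefly vector beside the same repeat alone. Include repeat-free versions of both, so you can see whether induction needs the repeat. Run wild type, empty vector and an EWS-domain deletion at comparable protein levels. Normalize firefly to Renilla, divide by the empty-vector value and show each reporter separately.

If the native signal looks like wild type, titrate both proteins before claiming equal strength, because a match only at high doses suggests saturation. Even equal strength there is not full function. In A673 sarcoma cells, DAF turns on roughly half as many microsatellite targets and cannot restore colony formation.

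Put both reporters in the figure, and leave out the word "inactive" unless your mutant fails on both.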